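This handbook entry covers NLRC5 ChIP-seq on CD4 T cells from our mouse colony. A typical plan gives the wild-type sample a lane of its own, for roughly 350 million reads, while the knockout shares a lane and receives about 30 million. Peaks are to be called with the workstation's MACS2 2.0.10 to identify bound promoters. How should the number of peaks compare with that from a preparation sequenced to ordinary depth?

Most people would first run the entire lane with default settings and expect the longest list they have ever had. Expect only about half as many peaks as ordinary depth gives, with real targets missing. The scaling between unequal libraries is one possible cause, and absolute depth is another. The steps below reduce both.

1. Draw five random subsets of 30 million reads from the wild-type library, using a different seed each time. Several draws let you tell recurring peaks from chance ones.

2. Call peaks on each subset and on the entire library, keeping the same knockout file and default settings (q = 0.05). ChIP depth is then the only thing you have deliberately changed.

3. Intersect the coordinates and list the peaks that recur in subsets but are absent from the full call. This is the essential comparison, because totals do not show which sites have gone.

4. Confirm those peaks in a biological replicate or by ChIP-qPCR against the knockout. An artifact of the library can appear in all five subsets. Where sites are being lost, expect subsets to bring the count back to about that of an ordinary-depth replicate.

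5. Look at the tracks over likely targets, since weak sites may remain uncalled.

6. To see whether the threshold hides reproducible peaks, you can also call the subsets with `-p 0.001 --to-large --nomodel` and `--shiftsize` set to half the estimated fragment length. Filter all ten pairs at an irreproducible discovery rate of 0.01. This cannot prove that the list is complete, and a very short list need not mean that the threshold is too strict.

7. Choose the list to file. Keep the full call if it contains every recurring subset peak. If it lacks recurring peaks that you have confirmed, build the final list from the subsets.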